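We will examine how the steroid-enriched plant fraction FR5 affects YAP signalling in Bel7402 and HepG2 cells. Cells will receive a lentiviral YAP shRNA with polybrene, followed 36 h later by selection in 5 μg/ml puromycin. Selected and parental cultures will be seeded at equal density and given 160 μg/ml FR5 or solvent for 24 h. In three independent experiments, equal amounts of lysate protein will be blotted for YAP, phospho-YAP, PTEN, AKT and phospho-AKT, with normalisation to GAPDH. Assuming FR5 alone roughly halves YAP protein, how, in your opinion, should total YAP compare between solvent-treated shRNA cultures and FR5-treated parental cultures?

I have FR5 leaving about 50% of YAP, so I need to estimate what the hairpin leaves. A working lentiviral shRNA in a selected population typically leaves roughly 10–30% of its target, provided nothing else in the handling pushes the level back.

Could transduction itself move YAP? Viral particles can provoke an innate response, and hairpins can compete with microRNAs for processing, neither of which the parental cells experience. Polybrene also perturbs membranes, although that should fade during selection. To erase the expected gap, these effects would have to raise residual YAP roughly twofold or more. I would expect much smaller shifts, with no particular reason for them to be upward.

Next I wonder about selection. Thirty-six hours is generally enough for resistance to appear, and 5 μg/ml puromycin should remove untransduced cells while resistant ones inactivate the drug and keep translating. Because YAP supports growth, cells with weak knockdown could gradually take over, but that matters mainly after extended passaging.

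That leaves the routine handling. YAP responds to trypsinisation, stiff plastic, serum and crowding, but both cultures share these and start at equal density, and much of the response involves localisation and phosphorylation. Solvent is common to both as well. FR5 may reduce cell number, but equal protein loading compensates for that, and any effect on GAPDH is already contained in the measured halving.

I therefore expect total YAP to be lower in the solvent-treated shRNA cultures in both lines, at roughly 10–30% of solvent-treated parental levels, against about 50% with FR5 alone. The exact gap depends on the hairpin's potency, which your blot will show directly. A non-targeting hairpin would help in attributing PTEN or AKT changes to YAP loss, but I would not expect it to change this ranking.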